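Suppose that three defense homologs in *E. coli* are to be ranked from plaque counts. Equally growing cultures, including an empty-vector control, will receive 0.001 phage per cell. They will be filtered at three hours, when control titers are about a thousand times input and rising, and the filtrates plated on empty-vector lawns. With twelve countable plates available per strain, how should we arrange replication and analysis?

Before allocating replicates, consider that each plaque is a yes-or-no event. Scores of that sort can conceal a large loss when a hindered process still clears the bar, and replication cannot repair them. On a defended lawn, phage with reduced yield probably still form plaques, so protection can be understated.

For that to happen, the defense must be acting while the plaque forms. These lawns carry empty vector. The defense has already acted in the culture, and plaques simply count the resulting particles, so half as many infectious phage give half as many plaques. The control culture has not reached a ceiling either.

Ordinary replication and analysis therefore apply. Grow four independent cultures per strain, each alongside a control, and use three plates per filtrate. Average those plates, calculate log10(control titer / defense titer) for each culture, and rank the homologs by the mean, giving its uncertainty across the four cultures.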